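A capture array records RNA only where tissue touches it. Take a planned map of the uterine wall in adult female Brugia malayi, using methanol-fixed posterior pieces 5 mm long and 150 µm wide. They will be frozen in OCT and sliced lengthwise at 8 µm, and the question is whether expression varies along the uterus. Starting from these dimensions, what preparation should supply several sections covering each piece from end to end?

Treat the piece as a straight cylinder of diameter d and length L. When it lies parallel to the cut, it yields at most 150/8 sections, which is fewer than 20.

Now tilt it by an angle θ. One end rises by L sin θ relative to the other, so the depth over which a plane meets both ends shrinks to about d − L sin θ. At 1°, the rise is about 87 µm, which removes over half of that depth. Near 1.7°, none remains. Aligning the block face leaves θ uncontrolled, because the worm need not be parallel to that face.

This suggests resting the worm on a surface parallel to the cut. Re-embedding onto flattened OCT does make intact longitudinal sections easier to get in these worms, as judged at the bench without counting yields. The geometry is the likely explanation, although fresh OCT might instead support the tissue better. RNA integrity remains about the same.

For this map, re-embed each frozen piece onto flattened OCT on the chuck, then cut the 8 µm series.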